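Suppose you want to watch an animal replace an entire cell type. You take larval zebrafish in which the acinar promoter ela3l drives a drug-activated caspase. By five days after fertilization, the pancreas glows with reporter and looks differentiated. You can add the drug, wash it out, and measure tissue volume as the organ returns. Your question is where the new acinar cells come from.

Your answer depends heavily on the day you begin. That mature-looking pancreas is still proliferating fast, and its youngest cells probably turn on the caspase only after the drug has gone. Treat now and several percent of the tissue remains, enough to multiply and obscure anything progenitors contribute.

So wait for developmental proliferation to subside, which you can locate with 48-hour EdU labels in untreated fish of successive ages. For acinar cells, give 5 µM AP20187 from day seven to day nine. That is a workable window, though it is not a proven optimum.

Then sample every two days from washout through day eight, labeling with EdU for 48 hours beforehand. Divide each volume by that of age-matched controls. Decide whether you succeeded at two to four days after washout, because later growth conceals a poor ablation. You want virtually no reporter-positive nuclei, dividing or otherwise, and reduced ela3l and trypsin transcripts.

You should now see a pause of about four days before recovery gathers speed. A few spared ptf1a-positive, ela3l-negative cells are the likely source, pending lineage tracing.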